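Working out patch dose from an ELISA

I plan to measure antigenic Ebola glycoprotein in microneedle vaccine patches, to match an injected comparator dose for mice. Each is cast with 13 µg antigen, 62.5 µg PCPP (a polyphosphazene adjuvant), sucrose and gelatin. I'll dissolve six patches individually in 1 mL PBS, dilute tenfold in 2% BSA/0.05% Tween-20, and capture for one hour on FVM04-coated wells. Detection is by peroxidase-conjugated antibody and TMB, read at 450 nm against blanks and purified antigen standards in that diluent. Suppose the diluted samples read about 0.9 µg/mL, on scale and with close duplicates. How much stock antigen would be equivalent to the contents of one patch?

One patch is equivalent to about 9 µg of stock antigen: 0.9 µg/mL × 10 for the dilution × 1 mL of extract. That is roughly 70% of the 13 µg cast, a plausible recovery after losses in moulding and drying.

The samples contain PCPP and the standards do not, and PCPP complexes proteins, so it is reasonable to ask whether it hides some glycoprotein from the antibodies. After dilution, however, it is at only about 6 µg/mL in 20 mg/mL BSA. Its association with protein is noncovalent and fairly unselective, so a roughly 3,000-fold mass excess of albumin competes for the polymer, while the high-affinity antibody has an hour to capture the antigen. Substantial masking is unlikely under those conditions. The sucrose and gelatin are diluted, benign in an ELISA, and washed away before colour development.

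Use the mean of the six patches, with their standard deviation, and take 9 µg of the same stock used for your standards as the injected dose matching one patch's antigenic content.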